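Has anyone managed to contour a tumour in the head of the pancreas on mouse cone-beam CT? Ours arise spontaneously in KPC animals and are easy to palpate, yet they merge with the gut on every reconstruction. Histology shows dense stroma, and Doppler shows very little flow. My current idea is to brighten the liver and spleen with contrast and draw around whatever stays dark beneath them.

Best answer: Outlining the dark remainder is the natural approach, but it assumes that a liver agent stays out of the tumour. With Fenestra LC, that assumption fails. Low flow limits early delivery, yet the agent builds up over a day, leaving some tumour regions as dull as kidney and others about as bright as liver. Drawing only the dark tissue would discard part of your target.

Use that uptake to find the mass. Give Fenestra LC by tail vein at the manufacturer's dose and image about 24 hours afterwards, for example with 60 kV, 0.8 mA and 1440 projections. At one hour you would see mostly vessels. Identify liver and spleen anatomically, then enclose the whole blotchy mass beside them, both bright and dull. Look before redosing, since contrast can still be present on day six, especially at the rim.

This has only been described qualitatively in one model, and no Hounsfield threshold is established. Check your first contours at dissection, and scan the excised tumour together with liver, spleen and kidney.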